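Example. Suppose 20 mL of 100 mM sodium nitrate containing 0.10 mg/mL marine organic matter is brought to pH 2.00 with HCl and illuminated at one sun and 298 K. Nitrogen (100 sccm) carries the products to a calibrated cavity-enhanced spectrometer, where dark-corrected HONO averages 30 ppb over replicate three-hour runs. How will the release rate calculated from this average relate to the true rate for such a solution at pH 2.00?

Multiplying mole fraction by gas flow gives the release rate, provided that the solution stays at its stated conditions. A flow of 100 sccm is about 4.5 mmol/min, so 30 ppb corresponds to 0.13 nmol/min, or 24 nmol over three hours.

With no added buffer, photochemistry and acid loss might raise the pH and reduce nitrite protonation. However, the solution holds roughly 200 µmol of protons, and a rise of even 0.1 unit would consume about 40 µmol, over a thousand times the HONO removed. HCl and nitric acid barely volatilise at this dilution, the organic matter was present during pH adjustment, and evaporation removes only about 2% of the water. With a pKa near 3.2, nitrite stays about 94% protonated.

Equating release with production would additionally require negligible storage in the liquid. HONO is soluble enough that roughly 30 nmol or more remains dissolved, so production exceeds release, and the average includes the initial rise. Neither fact biases the measurement of what actually left.

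The calculated rate, about 2.2 × 10⁻¹² mol/s or 8 nmol per hour, should therefore match this solution's true three-hour mean release rate at pH 2.00, within calibration error.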